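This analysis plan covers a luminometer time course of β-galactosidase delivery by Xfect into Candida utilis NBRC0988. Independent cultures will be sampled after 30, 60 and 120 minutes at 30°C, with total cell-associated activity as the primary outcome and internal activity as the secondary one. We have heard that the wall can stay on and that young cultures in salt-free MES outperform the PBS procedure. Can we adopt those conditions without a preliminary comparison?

Yes. Xfect delivers active β-galactosidase into intact cells of this strain, and their total activity is on a par with that of spheroplasts. Early-log cells in salt-free MES reach about two and a half times the total obtained by the standard PBS route. Reading the enzyme by luminescence does not alter its delivery.

All cultures will be collected below OD600 1 and suspended at 4 × 10⁷ cells per mL in 10 mM MES, pH 6.0. Each reaction will receive 4 µg of enzyme, preincubated with Xfect for 30 minutes at room temperature.

The primary outcome will be lysate luminescence per cell after PBS washing, minus that of a time-matched control without Xfect. It includes surface-bound enzyme. The secondary outcome will be calculated likewise from aliquots given 1% trypsin in PBS for 5 minutes at 37°C and rewashed. We will describe it as internal activity, without assigning a compartment or claiming parity with spheroplasts, which could conceivably take more inside.

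We will proceed directly with intact early-log cells in MES.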